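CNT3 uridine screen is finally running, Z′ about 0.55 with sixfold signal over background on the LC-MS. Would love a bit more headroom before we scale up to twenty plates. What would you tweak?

I'd switch to stable-isotope-labelled uridine as the substrate, if you haven't already. Cells contain their own uridine, and ENT inhibitors such as dipyridamole may trap more of it, so part of your background may have nothing to do with uptake. Run a few no-substrate wells first: if they read close to your low controls, the label should buy real headroom. Use a differently labelled internal standard, added with the extraction solvent. If you're using dipyridamole with unlabelled uridine, a cheaper first try is 50 nM NBMPR, which spares ENT2, or no inhibitor. Either can lower the background proportionally more than the signal, so compare all three by fold window and Z′ in your cells.

That said, 0.55 is already screenable, and at sixfold you will probably gain more Z′ from tighter replicates than from a bigger window. With 10% CV in both controls, Z′ is 0.58, while 7% gives about 0.71. Focus on even seeding, matched start and stop times, and three quick ice-cold washes with complete aspiration. Poly-D-lysine helps if cells are lifting, and leaving freshly seeded plates at room temperature for 30 minutes reduces edge effects.

If the signal itself is modest, compare two, five and ten minutes of uptake and take the longest that is still linear. Keep uridine at or below Km so you stay sensitive to competitive inhibitors.

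Before committing, run two or three plates on separate days at your final DMSO concentration, with 16 high and 16 low controls each and a phloridzin curve. If Z′ holds above 0.5, go ahead.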